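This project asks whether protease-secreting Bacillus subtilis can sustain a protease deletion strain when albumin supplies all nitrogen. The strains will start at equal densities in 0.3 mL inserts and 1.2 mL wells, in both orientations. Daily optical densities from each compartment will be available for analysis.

We will analyse orientations separately, because pooling could average rescue with collapse. For each, we will calculate the non-producer fraction as mutant density times volume, divided by that product summed over both strains. Mutants in the well give 0.8, where their nutrient consumption across the membrane can halt both strains. Reversal gives 0.2, where both should grow.

Evidence across organisms is mixed, and mixtures sometimes equal or exceed pure producers. We will therefore vary inoculum ratio and albumin concentration within one orientation, comparing total yields at each mixture's own plateau.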